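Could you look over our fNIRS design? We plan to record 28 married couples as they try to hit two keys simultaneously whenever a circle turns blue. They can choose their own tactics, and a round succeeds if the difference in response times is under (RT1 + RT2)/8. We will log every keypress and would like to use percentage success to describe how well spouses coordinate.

Pilot first, examining response times and raw gaps alongside success. Couples often win by simply racing, and waiting loosens your margin, so percentage success can't establish coordination. Findings vary across labs, so count how many of your couples race and how often they win.

If racing is widespread and usually succeeds, try shrinking the margin smoothly for quick responses. Warn spouses that speed makes the game harder, without disclosing the formula. The benefit is unproven, so pilot that version too. Otherwise, keep your scoring and report times, gaps and racing frequency.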